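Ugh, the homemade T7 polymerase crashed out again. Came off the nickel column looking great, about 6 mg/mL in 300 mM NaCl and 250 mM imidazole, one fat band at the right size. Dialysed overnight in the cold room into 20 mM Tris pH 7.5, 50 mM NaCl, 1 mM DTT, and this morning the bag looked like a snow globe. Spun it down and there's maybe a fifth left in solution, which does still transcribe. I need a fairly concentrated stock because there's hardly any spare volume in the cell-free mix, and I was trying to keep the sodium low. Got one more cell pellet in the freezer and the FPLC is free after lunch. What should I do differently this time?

The drop to 50 mM salt without glycerol is the likeliest culprit, since concentrated T7 polymerase is poorly soluble at low ionic strength. Swap the sodium for potassium and add glycerol.

- Run the column as before, with 10% glycerol in the buffers. Promptly dilute the pool to 2 to 3 mg/mL in imidazole-free column buffer, and add 1 mM EDTA followed by 5 mM DTT to counter leached nickel and oxidation.
- Desalt on the FPLC, or dialyse, into 20 mM Tris pH 7.9, 300 mM KCl, 10% glycerol, 0.1 mM EDTA and 5 mM DTT.
- Dialyse overnight into the same buffer with 150 mM KCl and 50% glycerol. This shrinks the volume two- to threefold, giving roughly 5 to 8 mg/mL. Spin, aliquot and store at −20 °C.

At 1:100, that gives 50 to 80 µg/mL polymerase, enough for most cell-free mixes, while adding only 1.5 mM KCl and 0.5% glycerol.

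As this is your last pellet, hold half in the 300 mM buffer until the rest survives dialysis. If the bag clouds, go back to 300 mM, which still adds only 3 mM to your reaction.

Add salt and glycerol to yesterday's supernatant now. If you kept the precipitate, try gently resuspending it in the cold 300 mM buffer, as some activity may come back.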